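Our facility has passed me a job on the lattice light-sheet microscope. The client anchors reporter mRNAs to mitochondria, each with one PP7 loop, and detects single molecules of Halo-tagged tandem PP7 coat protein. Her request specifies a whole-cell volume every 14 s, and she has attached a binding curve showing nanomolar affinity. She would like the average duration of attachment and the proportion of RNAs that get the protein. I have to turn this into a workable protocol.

My first decision is to give up whole-cell volumes. Her binding curve does not tell me the lifetime inside a cell. This protein typically turns over in seconds, about 3.6 s on plasma-membrane reporters in U2OS, and the same loop fills again and again. Two bright volumes in succession would probably show two different molecules. I cannot assume that exact mean at mitochondria, so I need a pilot.

I will image one plane or a thin slab at least three times a second, using 100 ms exposures and about 1 nM ligand. Then I will tune the interval to a tenth of the observed dwell or less. I will keep dark gaps as gaps and fit the bright periods, correcting for my detection limit and unfinished tracks.

Most losses should be real departures, provided the RNA is still in focus. I will verify that dwell is largely insensitive to illumination power and falls with a weakened loop.

Her proportion needs another sample, with about 100 nM ligand and frames every 2 s. I will count each RNA that achieves an 8 s visit anywhere in 5 min.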